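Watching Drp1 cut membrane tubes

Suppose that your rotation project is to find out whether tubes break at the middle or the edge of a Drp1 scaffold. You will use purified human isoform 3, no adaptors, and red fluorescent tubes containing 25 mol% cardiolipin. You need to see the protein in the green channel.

1. Do not put Alexa 488 maleimide on native cysteines. Roughly one dye per monomer wipes out nearly all lipid-stimulated GTPase activity.

2. Prepare C-terminal mEGFP Drp1 as one workable choice. N-terminal mEGFP or BODIPY-FL iodoacetamide may also do. GFP compromises Drp1 at either end, and labs get different results, so spin out aggregates and test every batch.

3. Assay the probe unmixed, as unlabeled Drp1 could cover for it. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC). Read phosphate with malachite green. Wild type, plus mock-labeled protein for dyes, provides your reference.

4. Leave the unmixed probe on tubes for ten minutes, wash and image, because labels can destroy binding too. Reject batches lacking either binding or lipid stimulation.

5. Combine a passing C-terminal fusion with unlabeled Drp1, 0.5 µM each, at 25 °C. Build scaffolds with GMP-PNP, then add 1 mM GTP and film the breaks.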